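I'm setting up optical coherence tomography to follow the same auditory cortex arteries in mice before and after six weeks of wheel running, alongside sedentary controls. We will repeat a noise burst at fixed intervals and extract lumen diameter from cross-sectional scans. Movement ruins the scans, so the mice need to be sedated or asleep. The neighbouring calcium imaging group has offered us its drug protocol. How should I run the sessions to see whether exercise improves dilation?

Settle the drugs before the first scan. If your neighbours use chlorprothixene, their good wide-field calcium signals are no assurance for you, because it can suppress nearly all sound-driven arteriolar widening. The loss occurs in the vessel itself, so neither a different instrument nor a paired design recovers it.

At every visit, induce briefly and maintain roughly 1% isoflurane, with no chlorprothixene beforehand. Expect a slower response of preserved or greater size. Avoid drifting above about 1.5%, where dilation reportedly falls, probably because vessels are already widened.

Return to the same segments and start when their resting diameters have levelled off. Try 2-second, 80 dB white noise, spacing bursts so that anaesthetised pilot traces return to baseline. Average the repeats, compute 100 × (peak − baseline) / baseline, and compare the six-week change between groups. Log baseline diameter and latency each time.

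Support for this advice is modest and not all labs agree. Test it first by looking for a diameter spectral peak at your repetition frequency and dilation clearly exceeding that in silent runs.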